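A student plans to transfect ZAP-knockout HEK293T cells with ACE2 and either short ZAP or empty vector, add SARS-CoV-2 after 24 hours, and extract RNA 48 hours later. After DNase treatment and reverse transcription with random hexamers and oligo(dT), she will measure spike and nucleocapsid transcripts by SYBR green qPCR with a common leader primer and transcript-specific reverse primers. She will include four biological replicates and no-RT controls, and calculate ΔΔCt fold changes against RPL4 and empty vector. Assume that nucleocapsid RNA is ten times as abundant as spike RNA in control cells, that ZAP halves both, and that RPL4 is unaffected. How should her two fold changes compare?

Each transcript is compared with itself in the empty-vector cells, so the tenfold abundance difference, about 3.3 cycles, drops out. Constant differences in reverse transcription yield or primer binding cancel in the same way, and RPL4 supplies the same correction to both targets.

Amplification efficiency does not cancel completely, because ΔΔCt assumes a doubling in every cycle. However, the error acts only over the roughly one-cycle shift caused by ZAP. At 90% efficiency a true halving reads as 0.47, and at 80% it reads as 0.44. One assay would have to be very poor to suggest a meaningful difference, and a dilution series would reveal that.

The common leader primer could in principle also amplify longer viral RNAs containing the reverse primer's site. Those products would generally be kilobases long, about 21 kb for spike from genomic RNA, and would not compete under short qPCR cycling. Each assay should therefore report its own subgenomic transcript.

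She should get essentially the same fold change for both, about 0.5, with a ΔΔCt near +1. Nucleocapsid RNA will remain about ten times as abundant as spike RNA in both conditions.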